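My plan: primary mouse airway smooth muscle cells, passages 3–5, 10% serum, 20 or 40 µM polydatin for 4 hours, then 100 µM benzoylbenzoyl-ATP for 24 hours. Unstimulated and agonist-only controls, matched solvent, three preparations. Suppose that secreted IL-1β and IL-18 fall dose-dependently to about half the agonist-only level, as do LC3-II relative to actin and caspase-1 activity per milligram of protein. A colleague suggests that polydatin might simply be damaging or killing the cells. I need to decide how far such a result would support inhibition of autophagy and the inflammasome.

If your conclusion turned out wrong despite good controls, the first place to look would be your colleague's suggestion, since none of those controls measures viability. Fewer cells would secrete less cytokine, but explaining your result that way requires losing about half of them. Polydatin at 20–40 µM is generally well tolerated by cultured cells, particularly in 10% serum, so that is unlikely. Cell loss also would not by itself halve LC3-II relative to actin or caspase-1 activity per milligram. Sublethal injury would have to suppress all these readouts together, whereas damage often raises LC3-II and releases IL-1 family cytokines. A cell count and LDH measurement, including polydatin alone and with agonist, would answer the objection cheaply.

The other step your controls cannot see is LC3-II turnover. Its level falls if fewer autophagosomes form, but also if lysosomes clear them faster. Here the agonist is the stimulus, and polydatin lowers LC3-II alongside its other responses, so reduced induction is the more economical reading. Faster clearance remains credible enough to limit your wording, however. Adding bafilomycin A1 for the last two to four hours in parallel wells would distinguish them, because reduced formation would give less LC3-II accumulation with polydatin.

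Provided that the agonist raises these readouts above the unstimulated level, I would read the result as real, dose-dependent suppression of the response, with toxicity an unlikely explanation. Lower caspase-1 activity together with lower IL-1β and IL-18 gives good support for reduced inflammasome activation. The LC3-II result is consistent with reduced autophagy, but describe it as reduced LC3-II accumulation until you have the flux measurement. Neither finding identifies polydatin's target or shows that one pathway controls the other, since an upstream effect on P2X7 signalling could lower both.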